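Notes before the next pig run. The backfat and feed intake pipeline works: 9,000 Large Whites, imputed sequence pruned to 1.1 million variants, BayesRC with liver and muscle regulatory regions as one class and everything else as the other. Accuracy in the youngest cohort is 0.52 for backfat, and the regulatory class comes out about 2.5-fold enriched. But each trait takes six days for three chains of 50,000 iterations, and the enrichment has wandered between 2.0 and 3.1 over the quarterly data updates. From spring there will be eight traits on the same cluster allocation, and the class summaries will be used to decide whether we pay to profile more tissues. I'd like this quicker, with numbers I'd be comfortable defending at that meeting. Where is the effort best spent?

My effort is best spent moving the enrichment estimate to partitioned REML and running predictions on a much smaller panel. The drift from 2.0 to 3.1 may well be ordinary uncertainty, since long LD in Large Whites lets the classes trade signal.

1. I'll check the existing chains first, defining enrichment as share of genetic variance over share of variants. I want R-hat below about 1.05 and an effective sample size of several hundred for that ratio. Disagreement between chains means poor mixing, while agreeing chains with intervals spanning 2 to 3 mean limited information. Tight intervals that shift quarterly would send me to imputation batches and phenotype adjustments.

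2. I'll freeze the variant list and annotations, then fit regulatory and background relationship matrices in GCTA or LDAK, with MAF and LD stratification as a sensitivity check. The matrices serve all eight traits, and each fit should take minutes to hours and give standard errors.

3. For the meeting, I need about 100 control annotations matched on MAF, LD and gene proximity. Beating those would show that liver and muscle regions offer more than being near genes.

4. For prediction, I'll try 50,000 to 100,000 variants, combining an array backbone with top variants selected without the validation cohort. Runtime should fall roughly tenfold. If plain GBLUP also gets close to 0.52, it becomes the quarterly model. The selected panel can't be used for enrichment, because that would be circular.

5. I'll keep full BayesRC as an annual check on one or two traits, with chains in parallel. If it proves essential for accuracy, I'll try warm starts to shorten burn-in, keeping one independently started chain.

Before we pay for profiling, I'll add public pig FAANG annotations for other tissues, starting with adipose and hypothalamus. Enrichment in liver and muscle doesn't tell me what another tissue would add, so the case should rest on improved fit or forward accuracy beyond those two. Small effects in BayesRC's background class could be missed loci or signal leaking from our regulatory regions through LD. Before citing them as a reason to profile more, I'd simulate a matching trait on our genotypes with every QTL inside those regions and see how much still lands outside.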